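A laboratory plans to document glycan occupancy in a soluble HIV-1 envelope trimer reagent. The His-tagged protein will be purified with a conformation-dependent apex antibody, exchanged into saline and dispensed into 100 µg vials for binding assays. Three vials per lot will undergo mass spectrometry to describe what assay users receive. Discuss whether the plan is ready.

**Model answer.** A selective step precedes measurement, which causes error if the retained material is taken to represent a broader, different population. For example, chromosomes lacking their compacting complex are preferentially lost during isolation, probably through fragility, making their proteins seem depleted.

Antibody capture can similarly raise occupancy by around 20 percentage points or more, even far from the epitope. Describing all secreted trimer would therefore require tag capture and size exclusion.

Here, however, the population of interest is the protein in the vials. Rejected trimers reach neither the spectrometer nor the users, so the plan is ready. Analyse the vials as proposed and report each site's occupancy for the antibody-purified lot.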